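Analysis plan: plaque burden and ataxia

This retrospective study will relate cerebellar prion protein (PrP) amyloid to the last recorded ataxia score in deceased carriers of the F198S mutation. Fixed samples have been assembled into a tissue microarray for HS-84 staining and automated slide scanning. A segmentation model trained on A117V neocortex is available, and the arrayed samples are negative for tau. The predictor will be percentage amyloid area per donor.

Thioflavin S will supply the primary measurement. Although HS-84 labels A117V plaques, it can leave F198S cores unlit and highlight probable amyloid-β (Aβ) rims, even in tau-negative tissue. The model could therefore quantify the wrong protein.

Cores will be confirmed against adjacent mid-region PrP and Aβ immunostains for every donor, with Aβ rims excluded. Burden will equal 100 × confirmed core area / sampled tissue area. Because supporting evidence is limited, we will pilot HS-84 beside a positive control, without formic acid, and admit it only if it reproduces independently located cores.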